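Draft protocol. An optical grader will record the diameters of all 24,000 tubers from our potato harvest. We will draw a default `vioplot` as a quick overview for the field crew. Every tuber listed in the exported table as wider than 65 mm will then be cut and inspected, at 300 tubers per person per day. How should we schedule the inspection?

Comments. A smoothed picture of a large sample can blend neighbouring size classes. Default `vioplot` can draw two equal groups about 2.5 within-group standard deviations apart as one bulge, probably through oversmoothing, and it may well do so here.

To mislead you, however, that bulge must feed into a decision. Your workload depends only on how many rows in the table exceed 65 mm, and that count is the same however many peaks are drawn. Go ahead as planned.

1. Export the diameters and draw the overview.
2. Count the values above 65 mm.
3. Divide by 300, round up, and book that many person-days.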